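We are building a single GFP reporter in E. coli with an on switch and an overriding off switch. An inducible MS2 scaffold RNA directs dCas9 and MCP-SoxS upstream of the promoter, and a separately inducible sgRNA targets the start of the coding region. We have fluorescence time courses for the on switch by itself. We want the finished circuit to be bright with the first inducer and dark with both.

Put the off guide on the same MS2 scaffold as the on guide, keeping its downstream target, where it represses even with SoxS attached. The reason follows from how fluorescence is produced.

A bright gene needs an activator upstream and no block downstream. Each guide's share of dCas9 is proportional to its affinity times its free concentration. Assigning weights of 1 to empty dCas9, Ka·A to the activator and Kr·R to the repressor gives shares of Ka·A/Z and Kr·R/Z, where Z = 1 + Ka·A + Kr·R.

The ratio of blocking to activating complexes is therefore (Kr/Ka)·(R/A). Plain sgRNA apparently makes Kr/Ka large, so even leaky expression both displaces the activator and blocks GFP. Matching scaffolds should bring that factor near one. A tight promoter then keeps R/A low, and sufficient MCP-SoxS serves both guides.

The model is qualitative and not every lab sees the effect. Measure all four induction states, then repeat without the repression site. Activation lost on inducing that control suggests competition, whereas weak activation only with the site present, before repressor induction, suggests leak.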